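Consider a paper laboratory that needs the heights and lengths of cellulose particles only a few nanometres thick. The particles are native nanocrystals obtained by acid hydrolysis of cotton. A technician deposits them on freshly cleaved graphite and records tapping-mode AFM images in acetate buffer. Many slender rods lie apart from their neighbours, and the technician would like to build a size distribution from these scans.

Rejecting these scans because of the graphite would waste usable data. That support is troublesome for synthetic p-nitrophenyl cello-oligomer sheets, which appear rigid on mica but soft, round and poorly tracked on graphite, despite similar heights. These particles, however, are native nanocrystals, for which graphite is a suitable support. Proceed with the existing images. Level the background, confirm that trace and retrace agree, and select isolated rods. Measure height against the neighbouring surface and length along each rod, remembering that the tip broadens lateral dimensions, then plot the distributions.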